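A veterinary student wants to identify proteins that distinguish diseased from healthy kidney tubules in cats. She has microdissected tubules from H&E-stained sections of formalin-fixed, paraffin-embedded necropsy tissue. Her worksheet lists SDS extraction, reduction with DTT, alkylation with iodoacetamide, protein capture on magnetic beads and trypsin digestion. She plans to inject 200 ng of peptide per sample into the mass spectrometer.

**1. Which change to her worksheet matters most, and why?**

She should capture and wash the proteins before reduction and alkylation. That means binding them to beads with 2.5 volumes of acetonitrile, washing twice with 70% ethanol and once with acetonitrile, and resuspending in 50 mM ammonium bicarbonate. DTT, iodoacetamide and trypsin then follow. Treating the crude H&E lysate can lower yield as much as fivefold, whereas this sequence gives roughly what unstained tissue would. Eosin is thought to be responsible.

**2. Would normal identification counts vindicate the original worksheet?**

They would not. A 200 ng injection can identify a similar number of proteins whether it represents a small share of the digest or all of it. She must measure the total peptide recovered.

**3. How can she tell whether this applies to cat kidney?**

Support comes only from human brain, so she should run both sequences on equal amounts of stained and unstained spare kidney from several cats. Dividing stained by unstained fluorometric yield reveals any loss, and cleaning first should bring that ratio near one.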